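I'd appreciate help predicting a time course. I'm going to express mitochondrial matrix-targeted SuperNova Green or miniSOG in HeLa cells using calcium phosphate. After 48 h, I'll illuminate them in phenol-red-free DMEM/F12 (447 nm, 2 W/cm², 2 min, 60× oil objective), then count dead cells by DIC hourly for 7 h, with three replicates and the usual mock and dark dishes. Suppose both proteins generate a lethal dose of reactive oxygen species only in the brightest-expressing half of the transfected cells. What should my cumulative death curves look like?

DIC registers rounding, blebbing and collapse, whatever their cause. These changes lag behind mitochondrial damage, so a two-minute exposure should produce deaths spread over hours.

The light itself could give the same appearance. The dose is 240 J/cm², and cellular flavins and medium riboflavin absorb at 447 nm. To obscure the result, however, light alone would have to kill a substantial share of cells within seven hours. Some stress is plausible, but extensive rapid killing is less likely in HeLa cells, particularly because the objective exposes a tiny area and photoproducts in the medium diffuse away. Illuminated mock dishes measure this directly. If the proteins did nothing, expressing cells would follow that mock curve.

The counted population also matters. DIC cannot identify transfected cells, and cells outside the illuminated spot receive no treatment. Including either dilutes the response, so fluorescent cells within the spot should be identified before exposure bleaches them, then followed individually, including any that detach.

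Both curves should start near zero, rise after a short lag, with the brightest cells generally dying first, and level off near 50% of illuminated, transfected cells, plus a little background death. Slow deaths could leave them still approaching that level at seven hours. If all cells in the field are counted, the ceiling is half the transfected fraction, for example about 20% at 40% transfection. Dark and mock curves should stay low. The two proteins may differ in timing, but the supposition gives them the same eventual plateau.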